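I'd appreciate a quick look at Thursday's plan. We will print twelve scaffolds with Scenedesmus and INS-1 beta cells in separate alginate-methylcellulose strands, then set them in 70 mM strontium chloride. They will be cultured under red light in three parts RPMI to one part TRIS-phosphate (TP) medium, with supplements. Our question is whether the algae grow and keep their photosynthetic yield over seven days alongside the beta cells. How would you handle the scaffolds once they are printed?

Normally you would replace the crosslinker directly with culture medium, but here that stops the algae growing and abolishes detectable photosynthetic yield within four days. The scaffolds would still look fine on Thursday, and the TP already in your blend does not protect them. A separate TP soak does, for reasons still unidentified.

1. Mix your TP using sodium nitrate at 0.75 g/L and omit the ammonium chloride. In practice, ammonium chloride harms mammalian cells, whereas beta cells tolerate this soak.

2. Leave gaps between the two kinds of strand, since experience is that touching beta cells harms the algae.

3. Give the scaffolds ten minutes in the strontium, then aspirate it.

4. Cover them completely with TP right away and wait five minutes. Expect only about a fifth of normal yield if you just rinse them.

5. Swap the TP for your blend and begin illumination.

Read greening and yield on days four and seven. Recovery to normal yield can take that long, so carry all twelve scaffolds through to the final reading.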